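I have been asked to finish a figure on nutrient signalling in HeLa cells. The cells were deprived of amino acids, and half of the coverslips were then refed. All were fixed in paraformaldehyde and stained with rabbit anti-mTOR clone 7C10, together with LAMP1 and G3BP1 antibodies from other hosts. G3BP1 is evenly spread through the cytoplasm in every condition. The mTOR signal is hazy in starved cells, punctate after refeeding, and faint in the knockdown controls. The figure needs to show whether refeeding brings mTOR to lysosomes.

Images like these arise because amino acids activate the Rag GTPases, which recruit mTORC1 to the lysosomal surface and concentrate the staining into spots. What I see is the part of that mTOR which my antibody can detect, so I should ask whether it suits the question.

The choice becomes a problem when cells form stress granules, as they do after arsenite. Clone 7C10 shows lysosomal mTOR but can miss the granule pool, and mapping both takes parallel coverslips with a second antibody, such as sc-1549-R. Here, though, G3BP1 is diffuse throughout. There are no granules to examine, and the figure concerns only lysosomes. The existing staining is enough.

I will draw masks from the LAMP1 channel, subtract background, and divide mean mTOR intensity inside the masks by that in nearby cytoplasm for each cell. Then I will compare starved and refed cells across independent experiments. The knockdown already supports specificity. If the ratio rises, I will report that refeeding recruits mTOR to lysosomes.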